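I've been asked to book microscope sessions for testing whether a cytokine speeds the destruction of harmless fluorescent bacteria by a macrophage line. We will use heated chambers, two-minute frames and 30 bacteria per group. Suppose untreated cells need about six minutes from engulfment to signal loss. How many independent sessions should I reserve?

Any replicate count depends on the difference available to detect, and this baseline is three frames long. When a control is so near the shortest readable time, real gains shrink to almost nothing on the record. I could spend weeks repeating the experiment and still wrongly call the cytokine ineffective.

Before counting sessions, I should try to slow the control. In Dictyostelium, harvesting at 2–5 × 10⁶/mL turns a 3–5-minute destruction of Klebsiella into a half-life near 17 minutes, without evident harm to uptake. That is an unexplained observation in amoebae, so for macrophages it is only a lead.

I'll book a pilot first, with untreated cells at several densities and 30-second frames, seeking a 15–20-minute median with normal ingestion. If that works, I'll fix the condition for both groups, provisionally reserve eight sessions, and adjust for the variation between pilot days.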